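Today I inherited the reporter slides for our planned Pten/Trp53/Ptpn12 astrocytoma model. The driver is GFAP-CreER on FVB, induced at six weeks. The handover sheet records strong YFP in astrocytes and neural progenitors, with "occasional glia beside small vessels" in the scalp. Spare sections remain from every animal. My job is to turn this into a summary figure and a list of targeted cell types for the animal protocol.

Those cells beside scalp vessels were called glia without an endothelial stain. They could be the lining itself. GFAP-CreER can hit a small fraction of skin endothelium, enough for angiosarcoma in nearly every mouse with our triple deletion, although Pten/Trp53 loss alone leaves skin vessels free of lesions. This is established for only one line, so I will check ours. I will stain the spares for CD31 and ERG, select vessels with YFP hidden, then score YFP in confocal stacks. The figure needs the labeled fraction among several thousand endothelial cells from multiple animals.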